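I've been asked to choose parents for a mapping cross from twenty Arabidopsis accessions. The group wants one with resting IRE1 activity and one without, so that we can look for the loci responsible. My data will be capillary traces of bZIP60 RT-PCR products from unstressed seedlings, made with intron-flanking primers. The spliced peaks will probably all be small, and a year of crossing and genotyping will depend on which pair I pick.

I could spend that year mapping assay background, since even unspliced DNA gives a small peak at the spliced size. Before ranking anything, I'll have replicate fresh genomic DNA, matched for unspliced input, amplified and run beside the seedlings, plus a no-template reaction that must come out clean. My cutoff will be three standard deviations above the genomic mean. The active parent must clear it, and the other should be undetectable above background. If no accession clears it, I'll advise against making the cross.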